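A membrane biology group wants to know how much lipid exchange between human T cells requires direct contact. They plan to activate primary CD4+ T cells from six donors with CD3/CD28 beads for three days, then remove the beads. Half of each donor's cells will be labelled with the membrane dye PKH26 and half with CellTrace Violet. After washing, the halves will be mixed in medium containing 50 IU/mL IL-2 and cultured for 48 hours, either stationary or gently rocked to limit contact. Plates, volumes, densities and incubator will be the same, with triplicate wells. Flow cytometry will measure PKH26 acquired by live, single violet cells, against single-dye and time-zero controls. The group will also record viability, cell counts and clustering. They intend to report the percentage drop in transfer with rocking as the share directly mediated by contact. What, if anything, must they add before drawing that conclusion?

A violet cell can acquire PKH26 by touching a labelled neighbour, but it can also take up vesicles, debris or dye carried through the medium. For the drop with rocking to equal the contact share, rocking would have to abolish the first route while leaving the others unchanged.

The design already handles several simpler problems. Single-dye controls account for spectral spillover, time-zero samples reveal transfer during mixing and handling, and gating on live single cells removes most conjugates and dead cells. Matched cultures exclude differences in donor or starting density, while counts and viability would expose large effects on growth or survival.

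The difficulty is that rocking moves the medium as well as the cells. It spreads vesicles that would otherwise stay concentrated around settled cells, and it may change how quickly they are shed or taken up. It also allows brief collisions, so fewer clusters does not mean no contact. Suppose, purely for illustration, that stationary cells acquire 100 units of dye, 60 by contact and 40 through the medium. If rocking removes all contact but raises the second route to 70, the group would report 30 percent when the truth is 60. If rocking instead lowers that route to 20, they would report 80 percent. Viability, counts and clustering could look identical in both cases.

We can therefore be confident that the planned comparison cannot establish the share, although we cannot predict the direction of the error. Separating the populations with a porous insert would gauge transfer through the medium, yet it would leave open whether rocking changes the cells themselves. They all start equally activated, but then spend 48 hours without beads, and only the stationary ones keep their clusters undisturbed. In those clusters, T cells engage each other through ICAM-1 and LFA-1 and share IL-2 at close range. Losing those signals could lower activation despite the added IL-2, and activation affects both adhesiveness and membrane turnover. Transfer might then fall by every route, with the whole loss credited to contact.

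Agitation has given mixed results in different labs, so the group needs to measure this in its own cultures. They should compare surface CD25 and ICAM-1 in each donor's rocked and stationary cells at the start and at harvest, recording intensity because cells can dim while remaining positive. Matching levels would make an activation difference less likely. If rocking lowers them, the drop in transfer must be reported as the joint effect of agitation, reduced contact and altered activation.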